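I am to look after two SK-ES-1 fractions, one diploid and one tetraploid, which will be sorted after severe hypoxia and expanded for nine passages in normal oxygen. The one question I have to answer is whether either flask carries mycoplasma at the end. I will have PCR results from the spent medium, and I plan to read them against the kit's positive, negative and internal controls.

A hasty report could wrongly call the first flask an unchanged diploid control. In this line, diploids sorted after severe hypoxia develop enlarged nuclei by 6–10 passages, for unknown reasons. If I were comparing nuclear size or effects of ploidy, I would need never-exposed diploids of matching passage, with early and late measurements.

But I am only looking for bacterial DNA in medium. Neither flask is the other's reference, and the answer does not depend on their nuclei. I will run the PCR with the kit controls as planned.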